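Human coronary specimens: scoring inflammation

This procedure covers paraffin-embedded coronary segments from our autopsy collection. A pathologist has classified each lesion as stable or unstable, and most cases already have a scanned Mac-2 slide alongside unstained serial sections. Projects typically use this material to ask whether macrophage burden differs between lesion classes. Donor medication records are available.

1. Obtain a CD68 stain to measure burden. The archived Mac-2 scans show only macrophages expressing galectin-3 and tend to miss more in unstable lesions, which can flatten a real difference.
2. Pair CD68 with galectin-3 and a nuclear dye on three to five sections per lesion. Count the complete plaque, because selected fields may be unrepresentative.
3. Tabulate f (dual-positive cells ÷ CD68-positive cells) apart from burden, because it describes phenotype. Human estimates are sparse, so determine it afresh for each lesion.
4. Note statin use, which may raise f.
5. Confirm that the unstable-to-stable Mac-2 ratio × f(stable)/f(unstable) approximates the CD68 ratio. This cannot replace direct measurement, since stained area and cell counts differ.
6. Record CD68 overlap with smooth muscle actin, because smooth muscle cells can gain CD68. A lack of actin does not exclude that origin.
7. Assess collagen, smooth muscle and necrotic core, as macrophages alone do not establish stability.
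8. Where no tissue remains, enter "Mac-2-positive area only; total macrophages undetermined" so that nobody mistakes it for burden.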